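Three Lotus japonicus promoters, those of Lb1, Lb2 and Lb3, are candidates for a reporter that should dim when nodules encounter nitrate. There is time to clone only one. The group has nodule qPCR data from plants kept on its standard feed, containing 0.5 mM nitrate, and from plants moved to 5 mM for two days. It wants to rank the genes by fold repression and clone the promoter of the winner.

The ranking depends on where each gene starts. Let Z be its expression without nitrate and T its expression at 5 mM, so that true repression is Z/T.

A feed that permits nodulation can still remove a fraction f of the transcript, leaving Z(1 − f). For the same endpoint T:

apparent repression = Z(1 − f)/T = true repression × (1 − f).

If all genes shared one f, their order would survive. However, two days at 0.5 mM can remove nearly two thirds of Lb1 transcripts but only about a third of Lb3. The most sensitive candidate therefore takes the largest penalty.

It follows that Z must be measured. Raise inoculated plants without nitrogen for four weeks, giving separate groups 0, 0.5 or 5 mM KNO₃, or 5 mM KCl, over the final two days. Harvest together, assay each gene separately and rank by Z/T. Calculate f as 1 − (expression at 0.5 mM/Z).

That two-day value may not describe lifelong exposure, so include a continuously fed group before reinterpreting the old data.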